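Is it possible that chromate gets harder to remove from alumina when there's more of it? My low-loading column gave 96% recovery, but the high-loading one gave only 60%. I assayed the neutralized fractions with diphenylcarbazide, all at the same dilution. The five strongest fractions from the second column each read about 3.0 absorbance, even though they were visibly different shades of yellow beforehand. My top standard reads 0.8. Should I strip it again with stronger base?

Don't strip it again yet, because the 60% is most likely an assay artefact. Visibly different fractions all reading 3.0 means the measurement has hit its ceiling, far above your top standard, so you are undercounting the richest fractions. Higher loading usually fills weaker sites, which should be easier to strip.

1. Go back to the original fractions and dilute those five a further 10-fold and 50-fold before adding reagent. Diluting the purple solutions is unreliable because the diphenylcarbazide may have been exhausted.
2. Develop them at about pH 2 with fresh reagent, wait 5 to 10 minutes, and read at 540 nm. Aim for 0.1 to 0.8, diluting further if needed. Two dilutions in range should agree within about 5% after correction.
3. Repeat any other fraction above 0.8, including those from the first column, and recalculate. Check that the feed readings were in range too.

If recovery is still low, spike one diluted fraction to check for interference, and confirm that you subtracted chromate lost during loading and rinsing. Then look at the last fractions. If they still contain chromate, continue with more of the same base, since stronger base dissolves more alumina.

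Next time, screen alkaline aliquots directly at 372 nm to choose each dilution before running the assay.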